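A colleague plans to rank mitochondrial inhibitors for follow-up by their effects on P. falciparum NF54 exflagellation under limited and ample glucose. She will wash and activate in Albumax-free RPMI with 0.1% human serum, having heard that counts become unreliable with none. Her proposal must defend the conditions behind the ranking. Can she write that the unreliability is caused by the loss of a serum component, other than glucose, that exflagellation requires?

She can offer that as the likeliest explanation, but she cannot state it as the cause. A little protein could instead be helping the cells survive washing and pipetting.

What happens needs no qualification. Without serum or Albumax, NF54 exflagellation varies widely between experiments despite ample glucose. In her screen, a bad preparation could pass for an active compound. The customary 10% serum would spoil the ranking differently, supplying an estimated 500 µM glucose when the response saturates near 300 µM, so that her limited condition would no longer be limiting.

Her chosen level works under either explanation. Suitable wording would be: "Washes and activation media will contain 0.1% human serum, which supports maximal exflagellation with added glucose and none without. It contributes an estimated 5 µM glucose, against a half-maximal requirement near 100 µM. Omitting serum makes exflagellation inconsistent, most likely because another of its components is needed."

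She should use that wording, include an inhibitor-free reference with glucose and 10% serum, and rank the compounds at 0.1%.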